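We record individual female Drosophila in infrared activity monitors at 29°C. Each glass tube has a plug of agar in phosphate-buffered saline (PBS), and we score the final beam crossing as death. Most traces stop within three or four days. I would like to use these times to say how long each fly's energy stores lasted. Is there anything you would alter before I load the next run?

I would replace the plugs. Your monitor may time death accurately, but PBS can bring death days ahead of the limit set by reserves. Follow the published holidic diet recipe, keeping only its buffer, salts and trace metals in 2% agar. Allow for recordings of up to about ten days, and keep the plugs from drying. The evidence is still sparse, so include PBS tubes, plus pH-matched mineral tubes without acetic acid to exclude its calories. Assay triglyceride and glycogen in dying companions before equating the last crossing with empty stores.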